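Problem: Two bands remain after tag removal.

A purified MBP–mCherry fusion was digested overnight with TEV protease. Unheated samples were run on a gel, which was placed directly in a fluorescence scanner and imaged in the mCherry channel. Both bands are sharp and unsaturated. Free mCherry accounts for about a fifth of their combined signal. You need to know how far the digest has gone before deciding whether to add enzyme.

Solution: Read this as an incomplete digest. Subtract background and calculate P/(P + U), where P is the free mCherry signal and U is the fusion signal. Here, about 20% is cleaved.

That ratio can fall far below the truth on an anti-mCherry Western blot, where the free fragment may give much less signal per molecule than its parent. Your signal, however, comes from the same fluorophore in both bands, read inside the gel. No transfer, membrane retention or antibody binding is involved, so no blot correction applies. Add fresh protease and continue the incubation.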